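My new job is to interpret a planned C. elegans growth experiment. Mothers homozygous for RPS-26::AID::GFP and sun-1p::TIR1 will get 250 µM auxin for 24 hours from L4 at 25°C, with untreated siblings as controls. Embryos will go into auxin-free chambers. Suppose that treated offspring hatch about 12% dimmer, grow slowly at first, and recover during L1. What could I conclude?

The tag can reduce body size, but the controls share it. More relevant is that we treat a parent to deplete its young, which only succeeds if the degradation shows in what hatches. With gld-1p it doesn't, even at 1 mM, for reasons unknown, and so a small drop might look like a sign of a poor driver.

Ours, however, is sun-1p, active in the germline and early embryo, under exactly the conditions where it works. About 12% is the expected reduction, and recovery during L1 is normal. I'll keep the strain and dose, fit growth over 2.5-6 hours after hatching, and conclude that hatching with less RPS-26 slows early growth, whether the protein was lost in the mother or the embryo.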